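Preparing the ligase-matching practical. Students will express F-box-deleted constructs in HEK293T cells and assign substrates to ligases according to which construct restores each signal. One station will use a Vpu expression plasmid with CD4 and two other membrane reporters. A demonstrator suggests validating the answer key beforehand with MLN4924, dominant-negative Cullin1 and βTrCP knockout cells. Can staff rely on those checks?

Yes, when they are combined with add-back. Without them the key could be wrong, since F-box-deleted βTrCP can restore CD4 and still miss another βTrCP-dependent effect of Vpu.

1. Test each reporter with 1 μM MLN4924 for 24 hours and, separately, 100 ng dominant-negative Cullin1 per 35 mm dish. Both expose dependence that the βTrCP construct misses, though neither names the F-box protein.
2. Include dishes without Vpu, vehicle and empty-vector controls, and CD4. A reporter that responds to neither treatment counts against SCF ligases only when CD4 responds to both.
3. If either rescues, knock out both βTrCP paralogs and sequence every allele. βTrCP2 can be difficult to eliminate, which leaves small residual effects ambiguous.
4. Return each paralog individually, because Vpu degrades CD4 and tetherin mainly through βTrCP2.
5. Use Vpu's serine mutant only as support, as it can also lose AP-1/AP-2 binding.

Enter "βTrCP required" where knockout largely removes the effect and add-back restores it. Where students see no rescue, award the mark for "inconclusive".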